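How much remains of something you have switched off? Fly anatomists use a repressor, GAL80, to darken unwanted neurons. Whole groups can stay labelled, probably because repressor and activator levels vary, and their branches get credited to the wrong cells.

Speech researchers set software to erase the natural wobble in the vowels that speakers hear themselves say. Much of it survives, probably through tracking and filtering errors, so unchanged corrections can seem independent of hearing. Both groups trust an unmeasured zero. Now to your plan.

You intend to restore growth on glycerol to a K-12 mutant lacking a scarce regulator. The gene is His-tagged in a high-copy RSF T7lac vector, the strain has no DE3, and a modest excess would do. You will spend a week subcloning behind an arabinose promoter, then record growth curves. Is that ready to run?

Your zero is the plasmid without T7 polymerase, and remnants count when little is needed. Like the darkened neurons, it may still be working, so you risk wasting that week.

Unlike those remnants, yours may be useful. Such a plasmid can give IPTG-adjustable expression above native levels, possibly through host polymerase, though the evidence covers just one regulator. Transform it first, and try 0, 3, 5, 10 and 15 µM IPTG. Blot with an antibody against the regulator, alongside wild type, and choose your dose from the bands. Use empty vector as your negative, and subclone if protein is undetectable or unresponsive.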